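Is a cell that cannot move as good as gone? In fly embryos, migrating blood cells deliver collagen that helps the nerve cord shorten. Immobilizing them harms the cord more than eliminating them does, probably because they keep secreting collagen where they are stranded. Losing one ability leaves the others at work.

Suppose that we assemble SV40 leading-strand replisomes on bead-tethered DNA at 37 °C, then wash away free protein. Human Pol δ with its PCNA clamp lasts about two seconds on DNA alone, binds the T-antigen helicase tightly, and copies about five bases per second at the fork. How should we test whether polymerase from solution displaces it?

The obvious challenger, a catalytically dead polymerase, is another component stripped of just one ability. Such components can still act on their surroundings. As the stranded cells still secrete, this enzyme can still bind, and it may stabilize the helicase without evicting the resident. At about 30 nM, expect runs to hold steady or lengthen, perhaps from 0.3 to 0.6 kb. Anyone awaiting shorter runs might discard a good mutant. Nor does the two-second lifetime imply exchange, since T-antigen extends it to minutes.

Compare uninterrupted runs with no free polymerase, active polymerase and an equal concentration of dead, exonuclease-deficient polymerase. Shorter runs with dead than active enzyme suggest displacement, while equal lengthening suggests stabilization. Then run a bulk time course with saturating mutant. If products grow normally and stop near the unchallenged single-molecule total length, replacement probably follows spontaneous dissociation.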